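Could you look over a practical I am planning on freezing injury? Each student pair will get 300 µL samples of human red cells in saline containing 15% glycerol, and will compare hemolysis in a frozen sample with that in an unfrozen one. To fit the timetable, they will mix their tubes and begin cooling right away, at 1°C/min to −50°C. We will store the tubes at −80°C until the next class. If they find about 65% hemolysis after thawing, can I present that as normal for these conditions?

Yes, that would be a normal result. Starting to cool right away is a problem when the mixture also contains 110 mM β-PMP-Glc, an ice recrystallization inhibitor that needs 5–10 minutes at room temperature to give its protection. Your students are using 15% glycerol by itself. Small samples slowly frozen in that medium lose about two thirds of their cells with or without an incubation, so a pause would gain you little.

Have the class mix and load the tubes as you intend. Seed ice at −5°C, wait five minutes, run the ramp to −50°C and move the rack to the freezer. Read the unfrozen samples during this first session to show how much lysis comes from preparation.

At the next class, thaw the frozen tubes at 37°C. Have each pair measure released hemoglobin against a fully lysed portion of the same sample at matching dilution. Keep your timetable, and teach a value near 65% as the expected loss on slow freezing in this much glycerol.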